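Can a measurement be correct and still count the wrong thing? Biologists who attach dye to virus-like particles, which are non-infectious mimics of viruses, can get a splendidly bright sample. Yet nearly all the dye may be on small membrane bubbles that came through purification with them.

Chemists who fasten sulfur-bearing molecules to a thin polymer film on gold have a similar difficulty. A generous dose raises the surface's sulfur content, but much of that sulfur binds the gold itself. In both fields, the instrument adds up several contributions and the experimenter credits one.

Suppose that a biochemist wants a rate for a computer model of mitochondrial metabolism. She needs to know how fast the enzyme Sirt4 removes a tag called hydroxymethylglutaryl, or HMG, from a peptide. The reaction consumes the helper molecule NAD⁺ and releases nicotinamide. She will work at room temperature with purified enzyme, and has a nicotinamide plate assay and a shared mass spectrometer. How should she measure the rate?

The convenient option reports everything released, whatever released it, and so will exaggerate one reaction if another runs beside it. Nicotinamide corresponds to the dye or sulfur, and tag removal to the intended attachment. NAD⁺ that is merely split by water supplies the surplus. Her model would clear the tag too quickly.

Analogy can't say how large that surplus is, but for this enzyme it is known to be substantial. HMG peptide, good substrate though it is, spurs Sirt4 to split NAD⁺ while leaving the tag on. On limited evidence, only about 40% of the nicotinamide marks a removal, whereas acetyl tags give about one for one. A blank without peptide can't cancel this 2.5-fold error, because the peptide provokes it.

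She should stop timed samples with an equal volume of 0.5% trifluoroacetic acid, quantify tagged and untagged peptide by liquid chromatography and mass spectrometry against standards, and give her model the rate at which untagged peptide appears.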